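A microbiologist would naturally assume that more ultraviolet light means more mutants. Yet environmental pseudomonads that respond strongly to a mild exposure can appear unresponsive after a harsh one, probably because the would-be mutants die before they can be scored.

A chemist might equally expect extra lysine hydrochloride to react faster with the fixative glutaraldehyde. Past a moderate concentration, however, colour develops more slowly, probably owing to added salt. Though unrelated in mechanism, both responses climb and then descend.

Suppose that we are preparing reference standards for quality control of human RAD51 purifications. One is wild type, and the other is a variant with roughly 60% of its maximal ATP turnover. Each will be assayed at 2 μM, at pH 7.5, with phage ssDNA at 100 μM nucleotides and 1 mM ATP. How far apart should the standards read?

As with the lamp and the lysine, a generous dose is being trusted to give the largest response, although it may lie on the descending side. Here that dose is DNA, and the standards may read almost alike, leaving no useful acceptance limit. Wild-type RAD51 slows beyond about three nucleotides per protomer, for unestablished reasons, and variants need not slow in proportion. Set up the standards as follows.

1. Start with 6 μM nucleotides for 2 μM protein.
2. Titrate each at 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides.
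3. If one peaks at more DNA, recheck its concentration and test binding independently.
4. Record reference rates at the shared peak.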